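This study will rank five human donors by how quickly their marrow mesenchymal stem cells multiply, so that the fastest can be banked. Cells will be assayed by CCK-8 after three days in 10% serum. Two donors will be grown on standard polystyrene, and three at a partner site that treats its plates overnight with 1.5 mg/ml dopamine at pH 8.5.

Pooling these readings could penalize the partner site's donors. Used alone, heavy polydopamine firms attachment while slowing division, lifting signal above uncoated controls initially and lowering it at 24–72 hours. As this outcome varies between laboratories, the partner site will compare blank-corrected signal and DNA-derived cell number with uncoated wells at 6, 24 and 72 hours. Both sites will also adopt one light coating, 0.1 mg/ml for 30 minutes, for all donors. We will bank the donor with the greatest fold increase in cell number on that shared surface.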